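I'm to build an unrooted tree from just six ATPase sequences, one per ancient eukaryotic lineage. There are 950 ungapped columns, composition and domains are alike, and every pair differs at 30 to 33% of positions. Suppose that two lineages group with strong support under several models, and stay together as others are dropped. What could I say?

Deep splits and a verdict resting on one score make me ask what else could lift that score. After rewards reverse in a choice task, mere habit raises the measure of exploration. The equivalent here would be sluggish evolution: barely changed sequences can be left looking like a clade when faster relatives attract each other.

But that requires some sequences to be appreciably more diverged than others. Two fast ones would be conspicuously distant from each other, and two slow ones conspicuously close. My distances are all nearly equal, and there's no remote outgroup to supply a long branch. I'll run the ordinary analysis and, if the pair holds, report it as this protein's supported grouping.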